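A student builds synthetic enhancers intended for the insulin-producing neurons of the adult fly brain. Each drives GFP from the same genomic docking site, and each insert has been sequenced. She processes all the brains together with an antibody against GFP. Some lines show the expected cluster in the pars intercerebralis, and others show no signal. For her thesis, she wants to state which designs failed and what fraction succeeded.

**Question 1. What can she conclude from a line with no signal?**

She can say only, "GFP was not seen in the pars intercerebralis; we did not test whether the insulin-producing neurons were present." A silent enhancer and a missing or transformed cell population give the same picture. Her controls concern the DNA, its position and the staining, and successful lines vouch only for their own neurons. Additional GFP-only brains would repeat the ambiguity. Calling these lines failures could therefore misjudge good designs and conceal damage to the brain.

**Question 2. Which experiment separates the explanations?**

Unless a separate genetic label already identifies the neurons, she must co-stain for a marker that does not depend on her construct, such as Dilp2. She should label Dilp2 and GFP with distinguishable fluorophores in roughly ten brains per line, matched for age and feeding. An expressing line processed alongside defines normal intensity and cluster size. She should locate the cluster by anatomical landmarks, collect stacks spanning it and record both signals for each brain.

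When both are absent, she should look for Dilp2 staining elsewhere in the specimen and restain if there is none. Because Dilp2 labels little else in the brain, an additional antibody against an unrelated population makes a useful internal control. A second marker, a nuclear dye, the region's morphology and an independently derived transformant help clarify what happened. Dilp2 loss by itself demonstrates neither cell death nor an effect of the enhancer.

**Question 3. How should the thesis present the outcomes?**

It should give three groups, with brain counts. Lines with GFP in Dilp2-positive neurons are active. Lines with normal Dilp2 and no GFP have "no detectable reporter in Dilp2-positive neurons at this age." Lines lacking both are "inconclusive, with possible loss of the target neurons." The conservative success fraction is active / (active + inactive + inconclusive), since omitting the last group inflates it. How commonly that group occurs is poorly known, so every negative line needs its own check.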